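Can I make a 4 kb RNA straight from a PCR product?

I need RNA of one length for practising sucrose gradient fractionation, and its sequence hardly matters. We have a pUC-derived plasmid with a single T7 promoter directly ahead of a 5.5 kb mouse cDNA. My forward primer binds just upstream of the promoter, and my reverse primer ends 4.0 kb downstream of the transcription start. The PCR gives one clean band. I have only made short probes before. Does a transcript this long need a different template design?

Best answer: Your design is fine, and you can do an ordinary run-off transcription.

Long transcripts need redesigning when people gain length by reading through the plasmid backbone. A pUC-type replication origin can act as an unannotated T7 terminator and stop about half of the polymerases that enter it. Copying that region by PCR would preserve the problem, because the stop is in the sequence.

Your insert, however, is 5.5 kb long, and your template ends at 4.0 kb. The reverse primer sits within the cDNA, so the polymerase runs off without meeting the origin. You have no reason to add spacer DNA or change vectors.

1. Keep your present primers. The amplicon already includes the plasmid's T7 promoter, so do not add another as a primer tail. Two promoters could give two start sites.
2. Amplify with a proofreading polymerase and very little plasmid, which keeps carryover of circular template low.
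3. Confirm the product's size, then clean it up on a column and elute in RNase-free water.
4. Set up a small T7 reaction according to the supplier's instructions for long transcripts.
5. Treat with DNase and purify the RNA.
6. Heat a sample in denaturing loading buffer and run it on a denaturing agarose gel beside an RNA ladder. Look for one band at 4.0 kb.
7. If that is what you see, scale up and freeze the RNA in aliquots for your gradients.

The small reaction is normal practice for any new template, since an insert can contain stops of its own. If a distinct shorter band appears, use its length to locate the corresponding part of the cDNA. If you see a smear, check for degradation first. Nothing in your description gives a particular reason to expect either.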